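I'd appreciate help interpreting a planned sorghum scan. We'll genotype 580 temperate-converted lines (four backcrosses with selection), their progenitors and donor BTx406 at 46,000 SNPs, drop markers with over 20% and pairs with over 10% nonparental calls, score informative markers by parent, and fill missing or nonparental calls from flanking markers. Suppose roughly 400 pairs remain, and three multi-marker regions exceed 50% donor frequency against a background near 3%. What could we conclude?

If these peaks turned out to be false despite the filters, I would suspect the parental assignments. A genotyped progenitor may differ from the plant originally crossed, and at a marker that distinguishes it from BTx406, a true progenitor allele could then be scored as donor without ever appearing nonparental. However, substantial mismatches should also produce nonparental calls elsewhere and fail the pair filter. Subtler ones would be scattered among pairs, whereas a false peak needs the same error across several markers in roughly 200 of them. The background also reassures me, because about 3.1% donor is expected after four backcrosses without selection.

I next consider imputation. Filling from flanking markers can stretch segments across gaps, especially where a progenitor resembles the donor and few markers are informative. That could blur boundaries or shift a summit, but it is very unlikely to turn 3% into more than 50% across multiple markers. I would check that observed calls support each peak. Drift in separately backcrossed lines cannot plausibly do it either.

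I would conclude that these three regions were repeatedly retained under selection during conversion, most likely because they carry donor alleles for short stature or early, photoperiod-insensitive flowering. I would compare them with Ma1 and Dw2 on chromosome 6, Dw3 on chromosome 7 and Dw1 on chromosome 9. The scan alone cannot identify causal genes or assign a trait to each region, since linked DNA travels with the selected allele, and it may miss loci needed in only a few progenitors.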